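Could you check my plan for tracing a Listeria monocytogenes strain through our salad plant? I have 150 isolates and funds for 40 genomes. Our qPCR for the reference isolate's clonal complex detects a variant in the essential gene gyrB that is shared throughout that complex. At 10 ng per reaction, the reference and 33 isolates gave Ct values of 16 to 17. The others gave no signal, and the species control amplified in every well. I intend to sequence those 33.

Sequencing only the positives is the usual approach, and it can miss matches when the marker is a dispensable gene that some members of a clone have deleted. In that case, you would exclude isolates only by assigning them to another complex. Your assay, however, reads gyrB, which a living isolate cannot have lost. Your controls also amplified, and no signals were borderline. Go ahead and set the negatives aside without further typing. Sequence the 33 and judge each by genome-wide distance to the reference, because one complex contains many strains.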